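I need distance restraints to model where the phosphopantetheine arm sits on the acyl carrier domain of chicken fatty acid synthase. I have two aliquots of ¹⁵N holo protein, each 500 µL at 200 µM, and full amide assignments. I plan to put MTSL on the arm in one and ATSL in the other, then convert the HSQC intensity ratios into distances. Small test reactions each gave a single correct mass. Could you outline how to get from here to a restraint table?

Change your diamagnetic reference first, because every restraint depends on it. Use the MTSL sample itself after ascorbate reduction, which adds just one hydrogen atom.

ATSL's acetylated head group can restrict a mobile arm and create two long-lived states, probably by docking on the protein. Both have the same mass, so your test reactions cannot exclude them. The amides with the strongest paramagnetic relaxation enhancements can then appear twice. Dividing by one component roughly doubles the intensity ratio, and your model puts the arm too far away. The evidence for this comes from one protein, but you can check yours by counting peaks.

1. Record a holo ¹H-¹⁵N HSQC.
2. Label reductant-free protein with tenfold excess MTSL for 16 hours at 20 °C. Remove free label by size exclusion and confirm the mass.
3. Collect all paramagnetic data, including amide proton R₂ rates. Begin with delays near 0, 8, 16 and 24 ms and adjust them to the decay.
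4. Add fivefold excess ascorbic acid to that tube. For 500 µL at 200 µM, this is 2.5 µL of a 200 mM stock. Incubate for two hours at 25 °C. Avoid DTT and TCEP, which detach the label.
5. Recheck the pH, confirm that bleached peaks have returned and stopped growing, and repeat the measurements.
6. Overlay the reduced and holo spectra and calculate Δδ = √(0.5ΔδH² + 0.1ΔδN²). Look for single peaks with small shifts, around 0.1 ppm or less, and reject a doubled reference.
7. Calculate Γ₂ = R₂(paramagnetic) − R₂(reduced), and derive your restraints from these rates.

Enter bleached residues only as transient approaches within roughly 10 Å. Do not infer a docking site from broadening within about 12 Å of the attachment serine, since a freely swinging arm can cause that too.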